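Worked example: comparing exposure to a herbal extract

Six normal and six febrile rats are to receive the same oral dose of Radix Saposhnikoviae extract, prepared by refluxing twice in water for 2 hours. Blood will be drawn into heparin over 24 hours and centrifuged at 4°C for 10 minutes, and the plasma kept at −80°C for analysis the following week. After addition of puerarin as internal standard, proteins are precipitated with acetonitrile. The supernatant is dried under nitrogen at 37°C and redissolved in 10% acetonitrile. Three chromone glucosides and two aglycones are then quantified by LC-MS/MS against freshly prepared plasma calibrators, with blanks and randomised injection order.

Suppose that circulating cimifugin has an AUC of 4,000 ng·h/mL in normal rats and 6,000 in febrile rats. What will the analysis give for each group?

The analysis will give about 4,000 ng·h/mL for normal rats and 6,000 for febrile rats, preserving the 1.5-fold difference within ordinary assay and sampling error.

Plasma calibrators account for extraction losses and shared effects on ionisation, puerarin corrects for variation in handling, and randomised injection prevents instrument drift from favouring either group.

One might ask whether cimifugin's glucoside, which is also in the extract, could hydrolyse after collection and inflate the cimifugin reading. That would require substantial cleavage in the tube. However, this conversion occurs mainly through intestinal and bacterial enzymes, and plasma has little such activity. The samples are spun cold, stored for only about a week at −80°C, and stripped of protein before drying at 37°C, a condition far too mild to break the glycosidic bond appreciably. Any conversion during reflux affects the dose given to both groups, while cimifugin formed inside the rat is part of its true exposure.

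The measured AUCs will thus show roughly 50% greater cimifugin exposure in the febrile animals.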